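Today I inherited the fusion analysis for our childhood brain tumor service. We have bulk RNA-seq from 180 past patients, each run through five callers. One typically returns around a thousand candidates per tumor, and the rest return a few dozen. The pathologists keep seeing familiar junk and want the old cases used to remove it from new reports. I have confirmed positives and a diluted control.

Merging those lists would mostly catalog the thousand-candidate caller's mistakes. If they include a true driver pair, I would blacklist it for every future child. Caller identity has to stay attached to every call, along with reads, orientation and breakpoints.

After standardizing symbols and matching partners in either order, I'll demand agreement, trying two and three votes against my positives. Demanding five would let one miss sink a fusion. Only then will I measure recurrence, as the share of the 180 who reach that vote count in a single sample. My starting cutoff is 10%, but KIAA1549::BRAF could exceed that here, so I must set it comfortably above that driver's prevalence.

I also want each caller's own rates, to discount a lone habitual reporter and spot shared errors.

Survivors need four reads from one caller and cannot be same-strand genes within 200 kb. Established drivers are rescued with two votes and reviewed with one.

The frequency scheme is reasoned more than proven. I'll test the dilutions and positives, excluding their own table entries, then repeat without rescue to see where an unlisted driver would vanish.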